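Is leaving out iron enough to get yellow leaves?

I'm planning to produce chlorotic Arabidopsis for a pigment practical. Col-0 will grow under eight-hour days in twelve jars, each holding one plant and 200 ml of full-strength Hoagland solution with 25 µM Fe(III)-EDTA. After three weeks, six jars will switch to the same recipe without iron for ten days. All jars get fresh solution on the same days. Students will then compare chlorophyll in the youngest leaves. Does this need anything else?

No, your plan is fine. Iron withdrawal gives disappointing colour when many plants share a small volume, or when manganese and zinc are both diluted. The build-up of those two metals produces some of the yellowing, although nobody has established that they account for the greenness of crowded plants. Running short of sulphur also keeps Arabidopsis greener.

Your plants each have 200 ml, comfortably within the recommended 100–400 ml, and your recipe leaves manganese, zinc and sulphate at full strength. Simply omitting iron is therefore the right treatment.

On day ten, have the students punch five discs, 0.35 cm across, from the youngest leaves of each plant and shake them in 1 ml of pure acetone in the dark. They should read absorbance at 661.6 and 644.8 nm and calculate chlorophyll in µg/ml as 7.05 × A661.6 + 18.09 × A644.8. Multiplying by 1 ml and dividing by 0.48 cm² gives µg/cm². Count each jar as one replicate, and run the practical as you have described it.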